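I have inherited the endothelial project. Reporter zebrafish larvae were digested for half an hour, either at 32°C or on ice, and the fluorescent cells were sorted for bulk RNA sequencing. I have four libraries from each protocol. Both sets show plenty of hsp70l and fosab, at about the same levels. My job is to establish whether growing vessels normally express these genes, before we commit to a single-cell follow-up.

The agreement is tempting, but both sets of cells were pulled apart alive. Ice slows transcription while still allowing heat shock genes to fire, and it can provoke its own response. Anything induced in both arms cancels in my comparison, so these transcripts have an unresolved origin. The evidence on cold comes from one system, and I need to measure the bias in ours. Instantly homogenized larvae would be a better baseline, though mostly nonendothelial.

I will mark RNA as it is made by adding 10 mM 4-thiouridine to both digests for 30 minutes in the dark, with replicates. That high dose suits only brief exposures. Unlabeled digests will give background conversions and show whether the label alters expression, in which case I will lower it. I also need intact larvae labeled equally long and then homogenized, because a gene with fast turnover labels heavily without any digestion. Injecting them could itself cause stress.

I will alkylate extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C, then quench with DTT. After sequencing, I will count T-to-C conversions at base quality 20 or above, masking positions with over 25% mismatches or under ten reads to exclude variants. Each gene's rate is conversions divided by reference T bases sequenced. I will flag rates at least five standard deviations above the mean across genes. Those high in digests but low in both controls point to our procedure.

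For the follow-up, I will fix cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench. Then I will drop molecules with two or more conversions, rebuild counts, recluster with identical settings, and vary that cutoff.

Labeling is incomplete, so I cannot call every unlabeled molecule old. Earlier stress, degradation, and selective cell loss will remain invisible.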